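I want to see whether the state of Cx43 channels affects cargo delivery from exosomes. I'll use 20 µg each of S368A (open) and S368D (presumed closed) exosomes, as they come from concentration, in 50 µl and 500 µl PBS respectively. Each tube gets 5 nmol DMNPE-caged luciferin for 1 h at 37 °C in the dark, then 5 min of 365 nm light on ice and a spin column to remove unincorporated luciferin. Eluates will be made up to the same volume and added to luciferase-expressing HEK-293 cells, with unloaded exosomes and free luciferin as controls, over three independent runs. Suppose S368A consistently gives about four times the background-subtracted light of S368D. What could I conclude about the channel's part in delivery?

DMNPE-caged luciferin crosses membranes without needing a channel, and UV converts it to charged luciferin, which is retained much better inside the vesicles. The amount loaded therefore depends on the concentration around the exosomes. Their combined internal volume is a tiny fraction of either tube, so they capture little of the 5 nmol supplied.

Here, 5 nmol in 50 µl is 100 µM for S368A, whereas 5 nmol in 500 µl is 10 µM for S368D. The S368A exosomes could thus start with roughly ten times as much cargo. Matching the eluate volumes equalises the exosome concentration, assuming similar recovery, but leaves the cargo per exosome unequal. Neither control corrects for this, and all three runs repeat the same bias.

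I could conclude nothing yet about the channel's part in delivery. The loading difference alone could more than account for fourfold more light, even if both mutants deliver equally well. Nor can I divide by ten and decide that S368D delivers better, because loading, retention and light output may not scale proportionally.

I'll bring both preparations to the same volume before adding caged luciferin, so that loading, UV exposure and column handling match. I'll then lyse an aliquot of each eluate and measure its luciferin with luciferase and ATP. If S368A still gives more cellular light per unit of loaded luciferin, that would support a role for channel state in delivery.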